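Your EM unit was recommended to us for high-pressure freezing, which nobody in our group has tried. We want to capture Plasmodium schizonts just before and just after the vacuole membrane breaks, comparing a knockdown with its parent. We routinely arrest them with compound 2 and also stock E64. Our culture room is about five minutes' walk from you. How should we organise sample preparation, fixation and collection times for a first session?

Bring the schizonts over warm and still in compound 2, and wash them here, since the walk would eat into your time course. Beforehand, time vacuole rupture in both lines by light microscopy, and confirm biosafety arrangements with us. Run that pilot with and without E64, which can delay vacuole rupture and blur differences between lines, though not in every lab's hands.

Hold purified schizonts in 1 to 2 µM compound 2 for about 4 hours, aiming for 20 µl of packed cells per line. Freeze an arrested sample, then wash into warm medium without E64. Freeze at roughly 10 and 15 minutes, adjusted to your pilot, with duplicate carriers and staggered lines. Cells just past vacuole rupture will be scarce, so retain some in a separate 50 µM E64 sample, frozen at about 30 to 40 minutes and used for structure only.

Freeze unfixed cells as a thick paste with 20% dextran, followed by freeze substitution. If containment requires it, prefix in 2% formaldehyde and 0.2% glutaraldehyde, accepting some membrane artefacts. Practise loading with uninfected cells first.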